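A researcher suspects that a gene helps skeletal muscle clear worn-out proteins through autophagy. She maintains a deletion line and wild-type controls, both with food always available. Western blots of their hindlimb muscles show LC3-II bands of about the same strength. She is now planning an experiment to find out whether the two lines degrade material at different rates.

**Question 1. What should she measure, given that the bands already match?**

She should measure accumulation while degradation is inhibited, because pools of equal size can turn over at different speeds. Each line receives vehicle or 0.4 mg/kg colchicine intraperitoneally at hours 0 and 24, with tibialis anterior collected at hour 48. Flux is the colchicine mean minus the vehicle mean for normalized LC3-II, and the genotype-by-colchicine interaction tests whether it differs.

**Question 2. Can the animals keep eating?**

Usually they can, since colchicine generally elevates LC3-II in fed muscle. Findings are mixed across laboratories, however, so her first job is to demonstrate that elevation in her own fed wild types. Without it, matching results would leave basal flux undetermined.

**Question 3. What if those controls show no elevation?**

She must leave the dose alone, as 0.6 mg/kg is potentially lethal. She should add vehicle and colchicine groups fasted during treatment, which also suit a question about induced flux and support conclusions only about that. Two days without food can remove roughly a fifth of body weight, so she needs specific approval, free water, careful monitoring, and the briefest fast that produces accumulation.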